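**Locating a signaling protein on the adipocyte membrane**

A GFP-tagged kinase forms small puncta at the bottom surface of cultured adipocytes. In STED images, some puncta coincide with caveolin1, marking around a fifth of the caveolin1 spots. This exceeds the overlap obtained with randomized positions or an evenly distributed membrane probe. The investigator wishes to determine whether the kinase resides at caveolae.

The essential step is to label clathrin in the same specimen and evaluate caveolae one at a time. Caveolae are about 100 nm across and commonly abut clathrin-coated structures, so at 40–60 nm resolution a protein on the clathrin rim can seem caveolar. Randomization erases this adjacency, and a uniform probe does not share it. An overlap near 20% therefore fits either a clathrin protein or a true partner of some caveolae.

1. **Unroof the cells.** Place them in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Squirt on 2% paraformaldehyde through a 19-gauge needle, then postfix in 4% paraformaldehyde.
2. **Stain all three targets.** Use Atto647N anti-GFP nanobody, rabbit anti-caveolin1 with Alexa594, and mouse anti-clathrin heavy chain with Alexa488. Deplete Alexa488 at 592 nm and the others at 775 nm.
3. **Calibrate the scoring.** In parallel samples, substitute cavin1 as a caveolar reference and dynamin2 as a clathrin-associated reference.
4. **Measure occupancy.** Find the fraction of caveolin1 spots with above-background kinase within about 75 nm of their centers. Also score clathrin structures, including their rims.
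5. **Divide caveolae by distance.** Recalculate occupancy within and beyond roughly 100–150 nm of a clathrin edge. This division has not been validated, so confirm that other cutoffs agree.
6. **Examine profiles.** Average about 100 aligned caveolae and compare radial distributions with caveolin1. Inspect single spots, since averaging dilutes a subset.
7. **Decide.** Accept the kinase as caveolar if it follows caveolae, remains present away from clathrin, and exceeds chance and dynamin2. Overlap confined to clathrin's neighbors leaves the claim unproven.

Verify the result with antibodies to the endogenous kinase, and settle doubtful cases by correlative platinum replica electron microscopy. How often clathrin causes false assignments is unknown. A negative result on fixed bottom membranes does not exclude sparse, transient, or easily lost binding.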